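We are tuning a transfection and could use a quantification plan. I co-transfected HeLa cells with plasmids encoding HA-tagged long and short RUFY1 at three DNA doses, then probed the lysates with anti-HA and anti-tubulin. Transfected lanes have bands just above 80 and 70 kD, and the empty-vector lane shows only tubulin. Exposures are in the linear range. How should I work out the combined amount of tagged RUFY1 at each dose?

Sum the two bands in each lane and normalize to tubulin as you normally would. A band needs excluding when an unrelated protein happens to run at an isoform's size. That is the concern with the RUFY1 antibody sc-398740, whose 70 kD band in HeLa stays put after knockdown. You are detecting the HA tag, and your empty-vector lane has nothing at either position, so both signals come from your constructs.

1. Display the bands as bright on dark, box each one, and choose a clear patch nearby for background.
2. Calculate each signal as area × (band mean − background mean), including the signal for tubulin.
3. Work out (long + short) / tubulin for every lane.
4. Divide by the mean ratio for the lowest DNA dose on the same membrane.

If the two bands touch at the highest dose, use a single box around the pair in all lanes, since you want their combined signal anyway. Describe the result as relative total HA-tagged RUFY1, because anti-HA does not see the endogenous protein.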